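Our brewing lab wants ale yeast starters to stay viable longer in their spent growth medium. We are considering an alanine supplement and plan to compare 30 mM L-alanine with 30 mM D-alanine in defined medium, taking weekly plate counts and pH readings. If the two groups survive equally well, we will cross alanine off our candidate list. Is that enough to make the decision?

Add starters with no supplement before deciding anything. Equal survival could mean that both forms help, that both harm or that neither acts.

Serine shows why the D-form needs testing in its own right. In laboratory yeast, D-serine is ineffective at 5 mM but prolongs survival at 10–30 mM, to a lesser degree than L-serine. Yet it cannot stand in for the nutrient, and at 10 mM it does not move the pH. A compound can thus lack the expected mechanisms and still work. This knowledge comes from one strain and medium, and it does not tell us what alanine will do in ale yeast.

Prepare at least triplicate starters with each isomer at 5, 10, 20 and 30 mM, alongside untreated and osmolarity-matched controls. Calculate mean lifespans and confidence intervals for the differences at each level.

Base your decision on L minus untreated, which is the whole effect of the supplement. Use D minus untreated to see whether D-alanine acts, and L minus D to see how much the choice of isomer matters. Keep recording pH, but let the plate counts determine whether a treatment is inactive.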